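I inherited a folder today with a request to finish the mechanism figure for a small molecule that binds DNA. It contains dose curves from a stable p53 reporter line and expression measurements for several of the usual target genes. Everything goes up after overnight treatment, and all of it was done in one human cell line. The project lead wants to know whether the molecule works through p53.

My first instinct is to count these as two confirmations, but one event could explain both. Intercalators that unsettle nucleosomes can turn on a chromosomal reporter with no p53 present, and at least one turns on the cell's own targets too. Even doxorubicin can drive the reporter this way, so resembling it would tell me little.

What I need most is the same line without p53. I will pool knockout clones, blot them after drug exposure, and rerun both readouts beside the wild type. Etoposide will show whether the pair behaves properly: it harms DNA without stripping histones, so its reporter response should vanish in the knockout. Aclarubicin, which damages chromatin, should work in both.

After correcting for cell number, I will calculate both the ratio to vehicle and the difference from vehicle, since a tiny knockout baseline can make little output look impressive.

Labs disagree about this effect, so I have to test it here. Lost induction would mean dependence, while retained induction would mean that some of the response bypasses p53. For now, my legend will say that dependence is untested.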